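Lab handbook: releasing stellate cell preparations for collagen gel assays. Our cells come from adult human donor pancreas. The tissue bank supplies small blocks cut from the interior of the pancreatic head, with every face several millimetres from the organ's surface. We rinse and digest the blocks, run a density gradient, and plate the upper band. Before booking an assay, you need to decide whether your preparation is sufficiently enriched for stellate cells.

Use the standard identity checks. Gradient preparations from whole mouse pancreas can pass these while carrying substantial mesothelium, but those cells come from the organ's covering. Our interior blocks include none of it, so no extra mesothelial screen or sort is needed.

1. Confirm lipid droplets and retinoid fluorescence soon after plating, because both fade with activation.
2. Stain for EPCAM, CD45 and CD31, because epithelium, leukocytes and endothelium occur throughout the gland.
3. Release preparations that meet our usual limits, since these checks address the likely contaminants.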